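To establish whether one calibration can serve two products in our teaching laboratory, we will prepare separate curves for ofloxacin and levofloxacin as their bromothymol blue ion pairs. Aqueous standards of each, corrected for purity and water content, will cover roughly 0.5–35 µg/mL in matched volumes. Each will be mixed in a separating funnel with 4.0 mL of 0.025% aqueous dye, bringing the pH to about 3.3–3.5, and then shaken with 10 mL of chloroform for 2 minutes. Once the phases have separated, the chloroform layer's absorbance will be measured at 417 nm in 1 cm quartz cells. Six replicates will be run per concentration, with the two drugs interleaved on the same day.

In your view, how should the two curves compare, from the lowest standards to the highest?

Let's start with what differs between the funnels. Levofloxacin is the S enantiomer, and ofloxacin is the racemate of the same molecule, at 361 g/mol. The dye, water and chloroform offer no chiral discrimination, so both enantiomers have the same pKa values, ion-pairing constant, partitioning and absorptivity. Correcting for water content has already dealt with levofloxacin's hemihydrate.

Could the racemate still behave differently? Its crystals do, being less soluble, but our top standard is only about 0.1 mM, far below either solubility limit. Mixed R and S aggregates could also differ from pure S ones, but they would need to hold a substantial share of the drug and alter its extraction or colour. At these dilutions, with mainly one-to-one ion pairs, that is unlikely.

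Now let's see whether anything runs out. We add 1 mg of dye, or about 1.6 µmol. If we assume 10 mL of standard, we have roughly 0.014 µmol of drug at the bottom and 0.97 µmol at the top. The dye excess falls from over a hundredfold to less than twofold, so extraction may become less complete. With a rough absorptivity of 20,000 per molar per centimetre, full extraction would give absorbances from about 0.03 to nearly 2. We might therefore see flattening at the top, while variation in the blank from extracted free dye matters most at the bottom. Smaller aliquots would ease the flattening. Both effects depend on the amount of drug regardless of its handedness, as would any shortfall from shaking for only two minutes.

We should therefore expect the curves to coincide within experimental error from the lowest standard to the highest, with the same slope, intercept and any curvature. One calibration can serve both products over its demonstrated linear range, read against a reagent blank. A consistent gap would send us back to the stock concentrations or pH.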